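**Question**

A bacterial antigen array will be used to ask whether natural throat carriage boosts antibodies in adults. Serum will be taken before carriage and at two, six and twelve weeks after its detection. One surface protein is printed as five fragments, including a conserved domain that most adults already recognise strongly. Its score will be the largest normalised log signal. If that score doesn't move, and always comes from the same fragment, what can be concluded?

**Model answer**

The design measures change using the greatest of several values, one of which is large before observation begins. A maximum registers nothing from the smaller values until one overtakes the leader, so substantial movement can leave it untouched.

Here, earlier exposure may have brought the conserved domain to a plateau or to the assay's ceiling. Carriage could boost antibodies to the other four fragments without altering the score, and the protein would be wrongly classed as unresponsive. An unchanging winner is expected with or without such boosting. We could conclude only that the strongest signal didn't measurably change.

To separate the possibilities, calculate correlations between fragments across each adult's four samples, and average over pairs and people. Agreement no better than that of unreactive proteins is a warning. Plot the individual time courses and look for saturation in the raw data. If the conserved domain is static while others rise, rescore with the mean of all five log signals, retaining that domain. Should the mean still look nearly flat, also report the domain and the remaining fragments separately.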